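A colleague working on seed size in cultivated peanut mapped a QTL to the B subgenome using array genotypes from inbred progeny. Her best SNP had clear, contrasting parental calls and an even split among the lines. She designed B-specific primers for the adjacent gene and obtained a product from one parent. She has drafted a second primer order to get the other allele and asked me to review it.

In an allopolyploid, a cleanly segregating SNP can sit within DNA that one parent lacks, probably because the probe detects the homoeologue. Her second allele may therefore not exist, and another blank lane would settle nothing.

I recommend that she inspect the discarded markers around the SNP for consecutive failures shared by that parent and the same half of the lines. She should also order primers common to A and B, flanking sites that distinguish them, and sequence both parents' products. Double peaks in one parent and only A peaks in the other would support loss of B.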